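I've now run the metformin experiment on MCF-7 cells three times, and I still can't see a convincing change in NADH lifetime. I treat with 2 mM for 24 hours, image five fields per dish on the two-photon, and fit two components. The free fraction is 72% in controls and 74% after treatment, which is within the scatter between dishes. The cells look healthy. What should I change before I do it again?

I'd change the medium first, since high glucose and pyruvate both blunt metformin's effects. Use about 5 mM glucose without pyruvate, and compare 0, 2, 5 and 10 mM metformin for 24 hours. Keep cultures subconfluent with plenty of medium so glucose doesn't run out.

Include a positive control of 1 µM each of rotenone and antimycin, imaging the same fields before and 15 minutes after. If the free fraction doesn't rise, check the measurement: excite near 740 nm, hold 37 °C and analyse cytoplasm only. If it does, you have roughly the largest shift metformin could produce.

Pair treated and control dishes each day, and count independent experiments as replicates. If metformin still does nothing, measure oxygen consumption to see whether it is inhibiting respiration at all.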